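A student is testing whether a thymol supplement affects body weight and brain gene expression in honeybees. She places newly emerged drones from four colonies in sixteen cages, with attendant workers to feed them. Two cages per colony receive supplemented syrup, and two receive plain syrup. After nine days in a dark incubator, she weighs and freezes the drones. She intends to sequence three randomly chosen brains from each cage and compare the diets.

Question 1. When can random selection from age-matched cages give a misleading brain comparison?

Answer. It can mislead when the sampled bees are adult workers caged for about a week or longer. They separate into nurse-like and forager-like states, and a chance excess of either can outweigh a treatment effect. Such workers should be classified by cuticular hydrocarbons, checked against hypopharyngeal glands and weights, before brains are chosen.

Question 2. Does this student need that classification?

Answer. She does not, because she is measuring drones. Males neither nurse nor forage, and they lack hypopharyngeal glands. They mature sexually, but they do not pass through the worker transition that the classification detects. The attendants contribute no brains or weights to her data.

Question 3. How should she proceed?

Answer. She should make her random draw as intended and balance diets across processing batches. She can then fit weight ~ diet and expression ~ diet + batch, each with cage nested in colony as random effects, and control the false discovery rate across genes.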